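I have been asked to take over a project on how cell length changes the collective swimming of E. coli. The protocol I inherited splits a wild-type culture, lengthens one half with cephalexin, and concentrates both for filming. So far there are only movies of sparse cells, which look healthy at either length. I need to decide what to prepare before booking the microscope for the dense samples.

Dense-suspension movies reflect adhesion as well as shape, and cephalexin can greatly increase clumping through Antigen 43. Healthy lone swimmers tell me nothing about that. I will first inspect both preparations at my top density after the full filming time. If this adhesin is clumping them, both lengths move into Δflu. Before relying on that mutant, I need its untreated collective motion and chemotaxis to match the parent's, and its elongated cells to swim properly without aggregating. Then I can compare equal volume fractions, allowing that longer cells may swirl less.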